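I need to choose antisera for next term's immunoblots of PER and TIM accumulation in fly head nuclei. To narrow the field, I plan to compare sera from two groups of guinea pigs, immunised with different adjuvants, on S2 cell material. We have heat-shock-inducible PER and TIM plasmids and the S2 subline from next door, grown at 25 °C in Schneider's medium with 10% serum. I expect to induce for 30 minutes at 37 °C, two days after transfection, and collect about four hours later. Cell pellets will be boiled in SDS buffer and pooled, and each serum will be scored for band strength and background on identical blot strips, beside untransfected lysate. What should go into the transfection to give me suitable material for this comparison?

I need material with enough PER and TIM to rank sera, so my starting point is simply the two inducible plasmids. I'll consider whether anything about S2 cells makes that inadequate.

They lack a running clock and express little CLOCK, which would matter with the native per and tim promoters. Heat-shock promoters bypass that requirement, so I don't need a Clock plasmid. Nuclear entry may be incomplete four hours after induction, but I am boiling whole pellets, so the proteins reach the gel wherever they were.

Could PER be too unstable to accumulate? A strong pulse followed by collection within hours should leave plenty, and TIM tends to stabilise it, which favours expressing them together. Their association won't hide epitopes after boiling in SDS.

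The more serious difference is that nuclear PER in heads becomes heavily phosphorylated, whereas this PER will probably be much less so. Could a serum win on my strips and then fail on heads? That would be a real concern for an antibody against one modifiable site. Polyclonal sera generally recognise several epitopes, however, so unless the immunogen was a short peptide, I expect phosphorylation to change mobility much more than ranking. Adding DOUBLETIME to imitate the head protein would promote PER degradation and spread out the band I want to score.

Heat shock could induce cross-reacting proteins absent from an unheated control, but treating the untransfected cells identically takes care of that. Pooling removes differences in transfection efficiency between strips. What S2 lysate cannot reveal is background peculiar to heads, or whether a serum is sensitive enough for native amounts, though that is acceptable for narrowing the field.

I'll cotransfect equal amounts of the heat-shock PER and TIM plasmids, with no other expression construct. I'm fairly confident that good sera will give clear transfection-dependent bands. I'll heat-shock the untransfected cells too, and try the finalists on night-time head nuclei before term.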